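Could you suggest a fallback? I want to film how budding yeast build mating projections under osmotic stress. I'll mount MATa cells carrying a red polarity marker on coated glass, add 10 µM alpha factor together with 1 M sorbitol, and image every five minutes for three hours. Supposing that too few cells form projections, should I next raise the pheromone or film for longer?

Both options add exposure to cells already receiving a double treatment, and your score is a failure to do something. When a manipulation harms its subjects, the casualties get counted as specifically inhibited. Something similar happens in cultured rat sensory neurons, where a protein fragment used to block axon regrowth reduces survival over days, possibly by accumulating at the Golgi. Dying neurons grow no axons, so the block looks stronger than it is.

Your dead yeast would likewise inflate the apparent suppression of projections. They can also give off spurious red fluorescence, so a glowing cell isn't necessarily a living one with a misplaced marker.

Change the osmolyte first, preferably before you start. With that pheromone dose, 1 M sorbitol kills roughly a third of cells in two hours, while the figure in 0.75 M KCl is about 6%. Nobody knows why. Mix your culture 1:1 with normal-strength synthetic complete medium containing 1.5 M KCl and 20 µM alpha factor. Stain parallel samples with 0.01% methylene blue at zero, two and three hours, including each stimulus alone. Score projections among living cells, identified independently of your marker, and report deaths separately.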